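A reproductive biologist would naturally give the implantation signal LIF on day four of mouse pregnancy, when the body normally supplies it. But in mutants with deficient uterine glands and a weak progesterone response, the uterus can be ready a day late. The usual injection fails where one on day five succeeds.

A pharmacologist might likewise score an inhibitor of the enzyme MTAP at six days, since a known sensitive cancer line responds by then. Other lines look resistant, yet are highly sensitive at twelve days, possibly after compensating at first. Both workers let the quick case set the clock for the slow one.

**Exercise.**

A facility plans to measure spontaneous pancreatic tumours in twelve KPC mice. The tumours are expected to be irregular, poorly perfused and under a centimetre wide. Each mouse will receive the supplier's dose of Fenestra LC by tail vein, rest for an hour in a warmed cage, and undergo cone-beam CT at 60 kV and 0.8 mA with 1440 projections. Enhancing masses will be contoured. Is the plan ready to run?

**Solution.** The weak point is that a disadvantaged target gets one brief chance to respond. Such a test cannot separate what is merely behind from what will never happen. Like the lagging uterus and the slow cell lines, the tumour would be scored as unresponsive, since at one hour this liver agent mainly shows vessels. Masses would be missed and the agent blamed. The cell lines are the closer guide to the remedy, because the interval after dosing is what must grow.

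Fenestra LC accumulates in KPC tumours despite their poor blood supply, for reasons not yet known. Keep the scanner settings, but inject about 24 hours beforehand. Expect mottled enhancement, ranging from kidney level to roughly liver level. As the evidence is only qualitative, check a few mice against ultrasound first, and contour each entire mass without a brightness cutoff.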